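In formaldehyde-fixed HEK293T cells overexpressing mutant huntingtin exon 1, the same protein inclusion stains as a ring with one antibody and as a filled spot with another. Reading the dark center as empty, or as closed to all antibodies, is therefore a mistake.

Why the antibodies differ is unknown. Rim and core may expose different epitopes, the sites that antibodies bind. Alternatively, a dilute or tightly binding antibody may be used up at the rim.

Before interpreting a ring, co-stain with the mouse antibody PHP9, which binds huntingtin's proline repeats. It fills inclusions that the rabbit antibody P90 only outlines, whether the protein's glutamine tract is 39 or 72 residues long. Keep P90 too, because PHP9 stains diffuse protein poorly and appears to miss some inclusions.

Choose by clone, since changing the epitope is not always enough. PHP1 binds a different site from P90 but also gives rings. PHP7 and PHP8 share PHP9's epitope and label interiors at 39 glutamines, yet stain inclusions only faintly at 72.

A workable recipe is to fix in 3.7% formaldehyde for 10 minutes, without epitope retrieval. Block for 1 hour in 1% bovine serum albumin, 5% donkey serum and 0.1% Triton X-100. Incubate with P90 at 0.5 μg/ml and PHP9 at 3–4 μg/ml overnight at 4 °C, then with secondary antibodies at 1:400 for 2 hours at room temperature. If you substitute your own ring-staining antibody, keep the host species different. Include untransfected cells, and take confocal images through inclusion centers in both channels.

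- If one antibody fills the other's ring, report antibody-dependent staining and a core that is neither empty nor closed to all antibodies. To investigate why, repeat with matched and higher concentrations and longer incubation. A ring that fills points to antibody supply, while one that persists favors a hidden or missing epitope.
- If both give rings, or the second is faint, draw no conclusion about the core. Try another clone or epitope retrieval next.
- If both fill the same inclusions, either is enough for imaging inclusions in that material.

P90 alone is fine for scoring whether a cell has a P90-positive inclusion, since a ring counts the same as a spot. It also suffices for detecting large nuclear inclusions in the retina of 35-week-old R6/1 Huntington's model mice, where its signal overlaps with those of PHP7, PHP8 and PHP9.

Whether rings depend on the antibody in other cell lines, brain sections, other glutamine lengths or inclusions of other proteins isn't established. In those cases, co-stain one sample with a second suitable clone before interpreting a dark center.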